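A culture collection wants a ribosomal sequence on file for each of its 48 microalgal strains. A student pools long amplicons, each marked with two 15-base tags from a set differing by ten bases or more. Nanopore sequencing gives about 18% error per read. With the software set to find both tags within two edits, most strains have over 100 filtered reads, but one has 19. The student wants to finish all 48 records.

**1. Most people would first allow four edits to collect more reads. Why is that unwise?**

Tag spacing protects only correctly located tags with few errors, and indels erode it. Looser matching brings in other strains' reads, whose shared differences do not average away. Consensus error can grow by roughly an order of magnitude despite the added depth.

**2. How should the student finish the records?**

The student should keep two edits on both tags, with primer tolerance set separately. The strain with 19 reads misses the minimum of 30, so it can be retried at three edits. If still short, it needs resequencing, aiming for 100 or more filtered reads. Every strain's reads should be checked for mixed taxa before assembly and polishing.

**3. These numbers are only lightly tested. How can the student check them for algae?**

The student should vary the tolerance and stay below any sharp rise in assignments to unused tag pairs. Repeatedly subsampling well-covered strains at several depths, then comparing each consensus with an independent reference, shows where extra reads stop helping.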